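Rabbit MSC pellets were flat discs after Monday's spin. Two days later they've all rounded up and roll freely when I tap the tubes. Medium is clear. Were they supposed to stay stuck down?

No, they're doing exactly what they should. The spin leaves a flat layer of cells, which then pull together into a ball and lift off the plastic over the first day or two. Rounded, freely rolling pellets in clear medium are a good start.

Carry on changing the chondrogenic medium every two to three days, typically 0.5 mL per tube with freshly added TGF-β, and keep the caps loose for gas exchange. There's no need to spin them again.

The main risk now is sucking one up during a feed. Let it settle, hold the tube against a dark background and remove the medium with a pipette instead of the vacuum line, leaving about 50 µL behind. Give each tube a gentle tap afterwards to keep the pellet free. By the usual harvest at day 21, they should be firmer, glossier and often larger.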